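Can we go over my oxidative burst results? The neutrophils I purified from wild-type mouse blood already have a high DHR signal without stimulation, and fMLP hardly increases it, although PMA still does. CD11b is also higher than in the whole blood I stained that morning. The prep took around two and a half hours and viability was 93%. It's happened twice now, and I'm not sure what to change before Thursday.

Your neutrophils are most likely being activated during the prep, leaving little room for fMLP to add to the signal. PMA bypasses the receptor, so it still works.

For Thursday, aim for about an hour. Collect into EDTA, lyse once briefly, and use negative selection in fresh, endotoxin-free buffer without calcium or magnesium. Avoid vortexing and temperature swings, and restore the cations just before the assay. Staining CD11b after each step will show where any activation starts.

Mouse cells also respond weakly to fMLP, so try 1 to 10 µM, with a TNF-primed control (10 ng/mL for 15 minutes). Use fresh DHR, protected from light, since oxidised dye raises background.

Run whole-blood DHR on a heparinised aliquot alongside, as both your resting reference and your fallback.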